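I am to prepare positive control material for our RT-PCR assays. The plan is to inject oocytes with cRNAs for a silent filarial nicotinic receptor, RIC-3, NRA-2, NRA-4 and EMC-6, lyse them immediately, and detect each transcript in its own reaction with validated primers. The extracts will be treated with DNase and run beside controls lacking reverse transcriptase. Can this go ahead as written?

Leftover template DNA is what anyone would ask about, but the DNase and controls cover that.

What catches my eye is the crowd of ingredients with overlapping jobs, since agents working on one process can hinder each other. With these helpers, a pool can abolish a current that single members would rescue, perhaps by upsetting assembly or competing for translation. In a rescue screen I would add each to RIC-3 separately, keeping a combination only if it beat the best single addition.

But either explanation needs a living cell making protein. Mine will be lysed straight after injection, and I am detecting only the RNA that I put in. The helpers never get a chance to interfere. I will inject all five cRNAs together and extract as planned.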